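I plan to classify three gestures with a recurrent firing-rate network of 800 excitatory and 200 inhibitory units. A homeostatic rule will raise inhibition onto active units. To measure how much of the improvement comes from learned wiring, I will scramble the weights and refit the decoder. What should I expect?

Scrambling touches machinery with two duties, so its effect may be two defects read as one. Shortening a protein's tail can similarly impair both partner affinity and the phosphorylation that binding needs, exaggerating the affinity loss.

Your weights carry a pattern and also offset each unit's drive. In spiking models, shuffling can ruin decoding, probably because under-inhibited cells destabilise activity. I suspect you will see a drop that flatters the wiring, though rate models may differ.

Even a collapse wouldn't show that learned wiring was required. Check with a never-trained network from your initial distribution, scaling inhibition to the trained ratio of mean inhibitory to excitatory strength. Freeze it, confirm similar activity and refit the decoder. If balance suffices, as it can in spiking models, this should recover nearly all the improvement.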